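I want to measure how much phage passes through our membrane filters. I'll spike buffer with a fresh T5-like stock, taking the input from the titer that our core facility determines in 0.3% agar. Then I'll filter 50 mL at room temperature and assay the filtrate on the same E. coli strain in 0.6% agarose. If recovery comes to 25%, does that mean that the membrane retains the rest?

Your input and output will be counted in different gels. Stiffer gels tend to reveal fewer plaques, probably because particles can't spread as far, and any such shortfall gets charged to whatever happened between the two measurements.

You have the stiffer gel on the output side, where it could cost you about three quarters of the count. A membrane that retained nothing could show 25% recovery.

Overlays of 0.5–0.75% can undercount severalfold, and agarose is worse than plain agar even at 0.3%, where plaques can be half as wide and about a third fewer. Switch to 0.3% agar on a 1.5% base. Try 0.2% and 0.5% alongside it to verify that the count has leveled off by 0.3%. Then plate the spiked buffer before and after filtration in that one overlay, and calculate recovery from those two counts.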